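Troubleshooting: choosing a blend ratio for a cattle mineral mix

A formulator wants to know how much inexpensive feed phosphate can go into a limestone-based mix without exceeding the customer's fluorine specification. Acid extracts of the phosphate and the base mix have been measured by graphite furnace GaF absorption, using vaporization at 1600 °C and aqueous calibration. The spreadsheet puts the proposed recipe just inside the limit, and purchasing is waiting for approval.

**Likely problem.** Both spreadsheet inputs may be biased by overheating. At 1600 °C, calcium can make the base read about 20% low, probably through CaF formation. Phosphate pushes readings upward, increasingly so with heat. The blend could lie on either side of the limit.

**Remedy.** Remeasure before approving. Using excess gallium and modifiers, run standards and extracts across 1000–1600 °C and select a temperature just above the strongest response. About 1300 °C is normally enough. Do not apply a fixed correction, because the bias estimates are thinly supported. Test recovery with and without each interferent instead.

Bring extracts near 0.1 mg/L fluoride and spike equally diluted portions with 0.1 mg/L. Obtain c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample) from integrated absorbances. Dilute further if phosphate structure remains, because spiking cannot remove it. Cross-check by fluoride electrode and convert to mg/kg.

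**Blend calculation.** When the base is below the limit and the phosphate above it, the maximum phosphate mass fraction is (limit − F_base)/(F_phosphate − F_base), where F is fluorine content. Leave a margin, as replicate readings can differ by about 10%.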